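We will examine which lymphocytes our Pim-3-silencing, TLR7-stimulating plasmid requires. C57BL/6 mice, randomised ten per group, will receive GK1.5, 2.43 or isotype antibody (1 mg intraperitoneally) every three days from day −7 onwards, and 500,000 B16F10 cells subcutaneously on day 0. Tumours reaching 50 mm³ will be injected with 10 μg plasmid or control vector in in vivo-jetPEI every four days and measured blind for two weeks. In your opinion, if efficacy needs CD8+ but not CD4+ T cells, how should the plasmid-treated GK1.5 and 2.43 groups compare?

If I imagine this giving the wrong answer while the isotype and vector groups look fine, my first suspect is the depletion, since neither control shows that the cells actually went. Surviving CD8+ cells could sustain the response and look dispensable. For that to happen, though, a substantial functional population would have to withstand 1 mg every three days, several times the usual dose, starting a week before implantation and continuing throughout. Both clones deplete very efficiently in C57BL/6 mice, and continued dosing catches newly emerging cells. I think that failure is unlikely, and a blood stain with non-competing antibodies would document the depletion.

I also wonder about what else disappears. GK1.5 removes regulatory T cells along with helpers, which can slow B16F10 growth and strengthen CD8+ responses. That could make those tumours somewhat smaller, but it would widen the expected gap from the 2.43 group. It would hide the plasmid's benefit only if depletion alone nearly stopped growth, which I wouldn't expect with this aggressive tumour. Comparing plasmid with control vector within each antibody group accounts for the shifted baseline.

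So if efficacy needs CD8+ but not CD4+ T cells, I expect the plasmid-treated 2.43 mice to have clearly larger, faster-growing tumours than the plasmid-treated GK1.5 mice. The GK1.5 group should stay suppressed about as well as plasmid-treated isotype mice, possibly better. The 2.43 group should lose most or all of the benefit and approach its control-vector counterpart, with any small remaining delay plausibly reflecting direct Pim-3 silencing or innate responses to TLR7 stimulation.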